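An alanine substitution is meant to show what an enzyme does when one serine can no longer be phosphorylated. At one site in phospholipase D1, however, it reportedly eliminates resting activity as well, and nobody knows why. Glutamine prevents the modification while leaving a working enzyme, and so gives a fairer test.

Mutations used to locate a drug's binding site can mislead too. Certain changes on the outside of the channel ASIC3 erase one effect of amiloride, but also alter the untreated channel's response to acid, so binding may not be what they disrupt. Both experiments are interpretable only if the rest of the protein's behaviour survives.

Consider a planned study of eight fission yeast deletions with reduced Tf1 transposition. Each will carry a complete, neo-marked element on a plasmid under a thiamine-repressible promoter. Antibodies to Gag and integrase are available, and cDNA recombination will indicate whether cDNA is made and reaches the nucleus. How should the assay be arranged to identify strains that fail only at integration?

The assay needs a reference from which exactly one function has been subtracted. Since a protein's functions rely on a common structure, a disabling mutation can subtract several, inflating the apparent contribution of the chosen one.

The obvious reference, an integrase frameshift, corresponds to the alanine mutant, and recombination to the resting activity that ought to be spared. Tf1 integrase happens to promote recombination even when it cannot catalyse integration. A frameshift therefore yields about 45% of wild type, whereas a stable, inactive protein yields about 67%. The lower standard would let earlier defects pass as integration-specific.

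Hosts with intact integrase should be compared with catalytically dead integrase. Build several active-site substitutions and confirm that they preserve protein while abolishing integration. Assay them with wild type, the frameshift and the eight deletions, counting recombinants per viable cell in liquid culture. Divide each deletion's value by the substitutions' mean. A strain at the frameshift level scores 0.45/0.67, about two-thirds, and fails. Retain as candidates those scoring about 0.9 or more, adjusting for replicate variation, provided that Gag and integrase both exceed half their normal levels.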